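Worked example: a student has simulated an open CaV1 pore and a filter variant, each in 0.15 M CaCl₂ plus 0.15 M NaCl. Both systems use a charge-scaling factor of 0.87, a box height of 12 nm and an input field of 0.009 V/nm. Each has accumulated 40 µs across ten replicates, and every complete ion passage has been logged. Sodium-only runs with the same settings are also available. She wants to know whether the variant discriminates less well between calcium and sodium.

Most people would divide calcium crossings by sodium crossings for each pore and compare the answers. Here that is the right analysis.

It becomes misleading when a large voltage has been used to speed up sampling, or when the systems ran at different voltages. Around 200 mV, a simulated CaV1 pore can lose nearly all its calcium preference. The effective voltage, however, is the product of scaling factor, field and box height, which here is 0.87 × 0.009 × 12 = 0.094 V. Both pores ran at 94 mV, within the recommended range of about 100 mV or less. The student can use the trajectories she has.

1. Confirm the model's routine preparation. Ions and charged side chains should both be scaled, overlapping NBFIX corrections removed, and the calcium radius fitted to a Ca–water oxygen distance of 0.242 nm. The scaling should reproduce experimental conductance near 100 mV and hold up against unfitted data.

2. Sum the crossings over each pore's replicates and calculate R = N(Ca)/N(Na). Equal concentrations make a concentration correction unnecessary.

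3. Attach a 95% interval. Take an exact binomial interval for the calcium fraction p of all crossings, and convert each limit with R = p/(1 − p). If no sodium crossed, report a lower bound.

4. Compare the two sets of counts with Fisher's exact test, after checking that no single replicate dominates. Sparse sodium events may leave a modest difference unresolved.

5. Calculate sodium conductance as Nq/(tV), using the unscaled charge q and total time t, with and without calcium. Together with filter occupancy, this shows whether the variant has a weaker calcium block.

6. If free-energy profiles are used as a cross-check, include the incoming third ion and expect only qualitative agreement.

A significantly lower ratio can then be reported as reduced selectivity in the modeled variant at 94 mV.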